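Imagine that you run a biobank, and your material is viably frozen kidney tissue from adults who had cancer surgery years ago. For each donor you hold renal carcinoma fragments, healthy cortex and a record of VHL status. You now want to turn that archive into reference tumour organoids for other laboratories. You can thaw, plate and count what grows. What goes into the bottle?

EGF goes in, while A83-01 and R-spondin1 stay out. Those fragments contain normal cells too, and that pair helps them outgrow a cancer that seldom needs either. You might expect VHL loss to make EGF unnecessary. Usually it doesn't, so measure dependence yourself.

Thaw tumour and cortex, plate equal numbers, and take away one ingredient at a time from both. Compare each two-week count with that sample's fully fed control. Choose the omissions that only the cortex minds. And because purity isn't assured, genotype your lines before you ship them.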